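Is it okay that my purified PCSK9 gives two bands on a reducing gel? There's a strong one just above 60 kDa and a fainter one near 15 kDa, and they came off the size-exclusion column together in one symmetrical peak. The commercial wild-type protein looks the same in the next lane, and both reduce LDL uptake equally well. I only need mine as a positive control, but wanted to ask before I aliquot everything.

Yes, that is exactly how PCSK9 should look. It cleaves itself in the ER, and the roughly 15 kDa prodomain stays tightly but noncovalently bound to the roughly 60 kDa mature chain. They therefore run together on size exclusion and separate in SDS. The small band is fainter because it binds less stain per molecule.

With a symmetrical peak and activity matching the commercial protein, you can go ahead and aliquot. Snap-freeze single-use volumes in low-binding tubes, ideally at 0.5 mg/ml or more with about 10% glycerol, and store them at −80 °C. Include both chains when calculating molarity, which comes to about 75 kDa.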